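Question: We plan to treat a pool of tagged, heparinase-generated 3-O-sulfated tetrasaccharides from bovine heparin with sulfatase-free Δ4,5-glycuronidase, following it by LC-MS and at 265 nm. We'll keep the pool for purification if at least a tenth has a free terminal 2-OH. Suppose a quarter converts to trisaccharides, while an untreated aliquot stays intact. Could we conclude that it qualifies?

Best answer: You're detecting a feature through a reaction that has other requirements too, and such tests miss some true positives. With these tetrasaccharides, glycuronidase often leaves a free-2-OH compound uncut. Anyone who labels the survivors 2-O-sulfated will overcall, and assigning them takes Δ4,5 2-O-sulfatase with an ultraviolet cross-check.

That error only matters, though, if the decision depends on what survived. Yours depends on reaching a minimum. Since 2-O-sulfate blocks cleavage, the converted quarter had a free 2-OH, and any molecules the enzyme missed could only raise the total.

So yes, it would qualify. Run the digestion as planned, report "at least a quarter", and keep the pool.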